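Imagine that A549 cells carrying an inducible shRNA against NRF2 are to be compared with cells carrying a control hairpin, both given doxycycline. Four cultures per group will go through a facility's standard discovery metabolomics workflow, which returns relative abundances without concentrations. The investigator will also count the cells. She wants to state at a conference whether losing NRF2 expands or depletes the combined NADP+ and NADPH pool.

**1. Would a consistent rise in all four cultures justify her statement?**

It would not. An untargeted workflow can show this pool rising when calibrated measurement shows both forms falling, even with replicates and proper controls. Just one case, in cultured cancer cells, supports this, and neither its cause nor its frequency is known.

**2. What should she measure before the talk?**

She should assay fresh cultures of both groups, since stored extracts keep any changes introduced at harvest or extraction. She quenches the washed, still attached cells on dry ice in acidified solvent with an internal standard, promptly adjusts to pH 8 to spare NADPH, and keeps the extraction cold. She determines each form by targeted LC-MS against calibration curves, then compares the two assays after normalizing to cell number.

**3. What does she present?**

She presents the direction if both assays give it. Otherwise she checks recovery by adding each form to both groups at extraction. She shows the targeted result and the discrepancy, unless a recovery difference could explain that result, in which case she asserts neither expansion nor depletion.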